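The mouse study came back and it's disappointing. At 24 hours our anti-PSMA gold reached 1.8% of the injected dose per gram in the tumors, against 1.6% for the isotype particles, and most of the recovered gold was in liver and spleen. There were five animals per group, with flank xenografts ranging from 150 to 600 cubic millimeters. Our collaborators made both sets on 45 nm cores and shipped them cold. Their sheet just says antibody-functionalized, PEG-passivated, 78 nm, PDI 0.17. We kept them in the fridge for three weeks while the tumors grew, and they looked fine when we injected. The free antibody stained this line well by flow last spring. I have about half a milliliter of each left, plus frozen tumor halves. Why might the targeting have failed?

My best bet is that delivery limited both groups. Liver and spleen probably cleared the particles quickly, and at 78 nm, tumor entry depends mostly on circulation time and vasculature. Antibodies often improve uptake into cells without raising total tumor gold. Your 1.8% is ordinary for passive accumulation, and five mice with a fourfold range of tumor sizes could hide a modest benefit.

However, nothing yet shows that these particles bind PSMA. The antibody could have been sparse, buried by PEG, or lost during passivation or storage. The tumors may also express less PSMA than last spring's cells.

Test binding first. Incubate both leftovers at matched gold concentrations with freshly flow-checked cells for an hour at 4 °C, wash, and measure gold by ICP-MS. Include a PSMA-negative line and a block with excess free antibody. Try 10 to 20 µL per sample, saving some for DLS, since modest aggregation is invisible. Meanwhile, stain tumor sections for PSMA and CD31, and silver-enhance adjacent sections to locate the gold. Ask your collaborators for the coupling chemistry, PEG length and antibodies per particle. If the antibody was only adsorbed, a long soak in excess PEG-thiol may have displaced it. That doesn't happen in every system, so check by stripping a washed aliquot with DTT and hot SDS and running it on a gel beside antibody standards.

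If there is no blockable binding, remake them with antibody coupled to the ends of a sulfur-anchored 5 kDa PEG over a 2 kDa backfill, and confirm binding after serum exposure. If the tumors lack PSMA, restart from a validated early passage. If both pass and the gold sits around vessels or in macrophages, work on delivery with denser PEG, fewer antibodies and 15 to 20 nm cores. Fab fragments are a good fallback because they avoid Fc-mediated clearance.

Before another full study, run a small blood clearance pilot at about 5 minutes and 1, 4 and 24 hours. Then randomize tumors at 150 to 300 cubic millimeters, and have the particles made and tested the week you inject.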